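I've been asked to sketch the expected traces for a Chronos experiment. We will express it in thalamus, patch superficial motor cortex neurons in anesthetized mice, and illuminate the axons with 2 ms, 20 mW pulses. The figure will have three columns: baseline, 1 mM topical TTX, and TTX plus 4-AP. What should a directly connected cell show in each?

I'm tempted to draw a response, a flat line and a recovery. But that picture was learned in one preparation, and I'm predicting for another. What a blocker leaves behind depends on the conditions, so a step that restores the signal elsewhere may have nothing to restore here.

My flat line comes from slices. If I promise it, we could mistake a surviving EPSP for failed TTX and discard the very cells we want.

With ChR2 or ReaChR in living motor cortex, direct EPSPs persist in TTX at this power, and only indirect ones disappear. Presumably the opsin depolarizes terminals enough for release, though the contrast with slices is unexplained. Chronos closes faster, so persistence is just my suspicion.

I'll draw a provisional EPSP in the middle column and mark the third as probably unnecessary. We should judge the block by loss of current-evoked spikes, and check in some cells that glutamate antagonists remove the survivor. We'll hold back 4-AP unless a known direct input fails with adequate light and expression. If TTX alone sorts about 15 cells into distinct baseline latency groups, perhaps dividing near 5 ms, we can classify the rest without drugs.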